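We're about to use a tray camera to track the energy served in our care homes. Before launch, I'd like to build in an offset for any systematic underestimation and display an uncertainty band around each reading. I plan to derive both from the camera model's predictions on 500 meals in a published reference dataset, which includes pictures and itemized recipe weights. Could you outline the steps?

Start by establishing that those reference meals are physically believable, since your offset and band will inherit their mistakes. If just one recipe were overstated by 20,000 kcal, the camera would appear to read 40 kcal low on average. Your offset would credit residents with food never served, and a true error SD of 100 kcal would look like 900.

1. Without consulting predictions, review the quartiles and extremes of mass and energy.
2. Go through the recipes for outlandish ingredient amounts and weights that fail to add up, including meals with ordinary totals.
3. Compare doubtful entries with their pictures. Revise only what independent evidence settles, then recalculate the meal. Preserve authentic generous helpings, remove entries beyond repair, and record why.
4. Calculate d = camera − reference for the untouched and revised datasets. Report mean absolute error and the Bland–Altman limits, mean(d) ± 1.96 × SD(d), for each, with revision and removal counts.
5. From the revised data, take −mean(d) as the offset and ±1.96 × SD(d) as the band.

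Plot the differences to see whether lone points still control the band, though being far out is insufficient grounds for removal. Confirm both settings on weighed trays from your own kitchens.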